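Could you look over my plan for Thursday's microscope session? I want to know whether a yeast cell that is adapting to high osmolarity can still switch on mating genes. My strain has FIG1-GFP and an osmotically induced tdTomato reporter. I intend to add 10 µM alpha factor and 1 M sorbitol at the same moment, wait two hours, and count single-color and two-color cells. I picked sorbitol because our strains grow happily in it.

Swap the sorbitol for 0.75 M KCl. Growth in sorbitol does not predict survival once pheromone is present: your mixture may leave a third of the cells dead, against some five percent with the salt. Those cells can look tdTomato-positive and GFP-negative, inflating your single-color count. These estimates may not transfer to your strain, so rehearse before Thursday with each stimulus alone, both and neither. At two hours, apply 0.01% methylene blue and find the stained proportion of several hundred cells. On the day, score only cells that pass an independent viability check, and note how many fail.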